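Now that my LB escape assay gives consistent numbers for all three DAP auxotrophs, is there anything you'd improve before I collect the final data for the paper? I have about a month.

The main thing I'd add is an osmoprotective agar alongside LB. Consistent numbers show that the assay is reproducible, but LB can undercount escape from cell-wall auxotrophy, probably because weak-walled escapees burst. The gap for your strains is uncertain and could change how they rank, so plate the same washed cultures on both. Autoclave 75 g/L brain-heart infusion with 20 g/L agar, separately autoclave 200 g/L sucrose with 10 mM magnesium sulfate, and mix equal volumes. Report frequencies with confidence intervals for each medium, and base containment claims on the higher one.

I'd also test the conditions where the strains will be used. Pick one or two, such as gut contents, serum or soil extract, and plate survivors with and without DAP. Material containing other bacteria is especially informative because it may supply DAP, though you will need a selective marker to count your strain.

I'd otherwise keep the protocol as it is, and check that it covers these points:

- Use at least three, preferably six, cultures from separate colonies per strain, across three days. Show every value, because an early mutation can inflate one culture's count.
- Plate enough cells to support your claim. The commonly cited benchmark is below one escapee in 10^8 cells, and zero colonies from 3 × 10^8 only just supports that at 95% confidence. Aim for 10^9 to 10^10 across several plates.
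- Wash twice, and take viable counts from that same suspension on each medium with 50 µg/mL DAP.
- Keep plates for seven days, or longer if counts are still rising, bagged against drying, and report both early and final counts.
- Spike about 100 cells of the prototrophic parent into a full auxotroph inoculum to show that you can recover rare growers at that density.
- Restreak any escapees on the medium that yielded them, since LB could reject fragile ones. Freeze them, then confirm their identity and deletion by PCR. True bypass of a DAP deletion depends strongly on strain background, so exclude contamination and cross-feeding first.

If you have no liquid die-off curve, add one with viable counts at 0, 4, 8, 24, 48 and 72 hours, since failure to form colonies does not show how quickly cells die.

I'd pilot the protective agar and new conditions in week one, collect data in weeks two and three, and keep week four for late counts and repeats. Send any confirmed escapees for sequencing straight away, as that is the step most likely to overrun.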